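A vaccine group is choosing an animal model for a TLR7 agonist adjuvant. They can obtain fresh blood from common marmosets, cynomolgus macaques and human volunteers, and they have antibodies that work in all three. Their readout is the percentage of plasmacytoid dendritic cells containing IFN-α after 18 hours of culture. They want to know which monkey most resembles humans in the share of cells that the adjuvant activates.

Suppose a cell makes IFN-α at rate r from time s until time e. It exports the protein until brefeldin A is added at time b. At harvest time h, it holds approximately:

retained cytokine = r × max(0, min(e, h) − max(s, b)).

The cell scores positive only if this exceeds the detection threshold. When b falls after e, it retains nothing, however large r was. Waiting for the response to build therefore ranks species partly by duration. Sooty mangabeys illustrate the risk, since their response to inactivated SIV is strong at 2 hours but ends before that of rhesus macaques.

It follows that b should come after induction but before the shortest response fades. Start with 10 µg/mL at 2 hours, treating this as untested for these species. Slower stimuli may need longer.

Measure unblocked IFN-α mRNA at 2, 4, 8 and 18 hours, as reference-normalized stimulated expression divided by unstimulated expression. Compare 2-, 4- and 8-hour blocks within each draw, and adopt a time that catches the briefest response. Process all blood immediately, since delay may lower r unequally.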